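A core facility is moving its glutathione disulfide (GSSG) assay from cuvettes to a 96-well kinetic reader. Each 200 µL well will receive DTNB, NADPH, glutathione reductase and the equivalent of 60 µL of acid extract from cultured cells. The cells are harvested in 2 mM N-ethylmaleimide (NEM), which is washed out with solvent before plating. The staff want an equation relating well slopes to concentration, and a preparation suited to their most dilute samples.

Write a well's slope as v = b + kaC. Here b is direct DTNB reduction by the enzyme, C is GSSG concentration, k is the response without solvent exposure, and a is the fraction of activity surviving the wash.

Calibrating with unwashed standards returns (v − b)/k = aC. After dichloromethane, a is roughly one half, probably because dissolved solvent reaches the enzyme. Chloroform and ethyl acetate lower it further. Washing the standards too makes their calibration slope ka and cancels the bias, but slope noise σ still produces concentration error σ/(ka). Halving a therefore doubles that error.

Smaller wells offer no escape, because carryover depends on the extract's share of the reaction, here 30%. We must raise a itself, and nearly water-insoluble 1-octanol brings it to about 0.95.

Before plating, shake each extract with five volumes of octanol for two minutes, centrifuge and remove the top phase. Three rounds leave 0.2³ of the NEM, about 16 µM, with no drying step. Neutralize, read A412 at uniform temperature, and divide blank-corrected slopes by the calibration slope of standards prepared the same way.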